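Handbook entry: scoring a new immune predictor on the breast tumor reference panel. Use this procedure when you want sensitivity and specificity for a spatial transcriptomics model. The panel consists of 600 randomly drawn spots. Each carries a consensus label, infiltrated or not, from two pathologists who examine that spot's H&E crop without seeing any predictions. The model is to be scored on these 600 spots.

1. Use the panel labels as they stand. Correct detections get miscounted in breast tumors when negatives are inferred from outlines, which can omit infiltrates. Here, every negative comes from a blind reading of that very spot.
2. Apply the model's preset threshold to the 600 spots, so that each has one call and one label.
3. Count calls on negative spots as false positives, because those spots have been examined and judged uninfiltrated.
4. Report sensitivity as TP/(TP + FN) and specificity as TN/(TN + FP).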